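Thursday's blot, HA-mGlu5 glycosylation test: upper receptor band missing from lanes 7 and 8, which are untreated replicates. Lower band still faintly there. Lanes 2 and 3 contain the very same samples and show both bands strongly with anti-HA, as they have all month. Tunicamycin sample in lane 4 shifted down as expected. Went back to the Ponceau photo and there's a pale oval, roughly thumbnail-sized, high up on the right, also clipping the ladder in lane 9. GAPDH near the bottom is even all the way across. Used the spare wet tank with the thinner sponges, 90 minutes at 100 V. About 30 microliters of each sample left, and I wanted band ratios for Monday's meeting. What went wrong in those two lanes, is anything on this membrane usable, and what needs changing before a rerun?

Almost certainly a local transfer failure, most likely an air bubble between gel and membrane. The oval shows on Ponceau and clips the ladder, and the same samples look normal in lanes 2 and 3, so the lysates are fine. The thinner sponges probably left the sandwich loose, which could also cause a patch of poor contact by itself. GAPDH is even because it lies below the patch.

I can still use lanes 2 to 4, provided their Ponceau staining is even at receptor height and the exposure is unsaturated. The tunicamycin shift stands, and lanes 2 and 3 give me the untreated ratios for Monday. I'll subtract local background and calculate upper over lower within each lane, which needs no GAPDH correction. Lanes 7 and 8 are out entirely, including the faint lower bands, but they were repeat loadings, so I lose no independent samples. Reprobing won't recover protein that never transferred.

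For the rerun, I'll use the usual tank, or add thicker sponges or extra filter paper until the cassette closes snugly. I'll assemble under buffer, roll out each layer and keep 100 V for 90 minutes, with cold buffer and an ice pack. Then I'll check Ponceau before blocking. If a patch recurs in the same place, I'll swap the cassette and sponges.

I'll quantify the existing image first, since a rerun is only essential if the patch reaches the good lanes or I have no usable exposure. For a clean figure, I can run and transfer on Friday, loading each sample once and using no more than 15 µL to keep a second attempt in reserve. Reducing agent and heating need to stay the same, because mGlu5 forms disulfide-linked dimers. That also makes the band sizes worth checking before I label the slide: monomer runs around 130 to 150 kDa, so if the upper band is above 250, my ratio describes dimer to monomer rather than glycan maturation.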